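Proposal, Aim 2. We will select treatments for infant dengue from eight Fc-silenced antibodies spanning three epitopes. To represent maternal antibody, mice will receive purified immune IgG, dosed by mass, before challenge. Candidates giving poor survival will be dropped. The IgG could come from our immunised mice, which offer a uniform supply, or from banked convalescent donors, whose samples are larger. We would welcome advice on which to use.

Review. This is presented as a supply question, yet the material also sets the standard that candidates must meet. Two mixtures can produce the same illness and differ in what will counteract them, because their ingredients differ. Matching them by mass doesn't remove that difference.

Your treatments probably act partly by competing with the transferred IgG, and purification will preserve each species' repertoire. With whole serum, mouse material can fail candidates that protect against human material. That rests on little evidence, and its extension to purified IgG is my suspicion, but the mouse option risks losing antibodies that might help infants.

Use the donors. Prepare IgG separately from at least two with primary infections of serotypes other than the challenge. Titrate each preparation on K562 cells and measure every candidate's suppression of peak enhancement, which should be a better guide across your epitopes than neutralization or avidity. Pilot each dose in animals. An extra mouse-IgG arm would reveal whether the difference survives purification, but let survival with human IgG decide what is dropped.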